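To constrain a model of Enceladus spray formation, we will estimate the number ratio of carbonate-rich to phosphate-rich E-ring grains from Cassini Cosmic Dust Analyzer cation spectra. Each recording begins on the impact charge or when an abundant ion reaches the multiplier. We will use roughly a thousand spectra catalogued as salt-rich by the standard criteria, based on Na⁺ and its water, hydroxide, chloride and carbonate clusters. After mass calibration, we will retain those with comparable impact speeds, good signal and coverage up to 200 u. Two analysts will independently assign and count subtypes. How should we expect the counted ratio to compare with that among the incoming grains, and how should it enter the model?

The counted ratio will match the incoming one if both grain types are equally likely to be recorded, catalogued and retained. Comparable impact speeds limit differences in cluster formation. Coverage to 200 u includes the sodium carbonate peak at 129 u and the sodium phosphate peaks at 125, 165 and 187 u. Two analysts can control assignment errors, and counting uncertainty is easily propagated. All of this, however, applies to spectra already labelled salt-rich.

Could a very salty grain miss that label? If its impact charge is too small to start the recording, an abundant ion must do so, and in a salty grain that will probably be Na⁺. The sodium peak would then be clipped or absent, and the remaining peaks displaced on the time axis. The spectrum could have good signal and clear heavy clusters yet fail the standard criteria. My mass calibration would not rescue it, because I calibrate after selection.

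That loss would cancel if it affected both types equally, but I have reason to doubt it does. Triggering depends on ion yields, which vary with composition. Moreover, carbonate clusters are themselves admission criteria, whereas phosphate clusters are not. A carbonate-rich spectrum lacking its sodium peak retains a recognized signature. A phosphate-rich one might qualify through hydroxide clusters, but could easily remain unclassified. If phosphate grains are rare, a few dozen missed spectra could shift the ratio severalfold.

I therefore expect the count to overstate the carbonate-to-phosphate ratio, although that direction rests on my inference about the classification, and the catalogue alone cannot give the size. Before using it as a constraint, I would search the unclassified spectra from the same observing periods for both cluster patterns, allowing for recordings that start at Na⁺. The ratio should then enter the model as the incoming ratio multiplied by a relative selection efficiency, informed by that search and left uncertain for unrecorded grains. Fitting it directly risks tuning the spray model to produce too few phosphate-rich grains.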